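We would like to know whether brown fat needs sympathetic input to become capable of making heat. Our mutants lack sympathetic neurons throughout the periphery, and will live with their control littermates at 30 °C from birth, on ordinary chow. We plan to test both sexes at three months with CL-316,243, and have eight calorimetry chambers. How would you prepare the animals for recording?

Most people would worry that cold had built up the controls' fat, but your rearing temperature takes care of that. My concern is that you are removing something with several jobs in order to study one, which then tends to get credit for them all. Kinase researchers meet this when they mutate a partner-binding pocket and also disturb a nearby activating surface. The lost activity possibly reflects that damage, but is read as a need for binding.

Your missing neurons also serve the heart and vessels. If you quiet the mice with the standard pentobarbital, the mutants probably won't overcome its cardiopulmonary depression. Their response can be markedly blunted with normal brown fat, and you would wrongly infer that the tissue had failed to mature.

So leave them awake, housed singly at 33 °C. Control for handling with about 90 minutes of acclimation and a preliminary saline injection. After expenditure settles, give 1 mg/kg CL subcutaneously, and compare roughly minutes 40–180 with baseline. Should a deficit remain, as it may in males, test fresh brown fat cells in a respirometer before attributing it to the tissue.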